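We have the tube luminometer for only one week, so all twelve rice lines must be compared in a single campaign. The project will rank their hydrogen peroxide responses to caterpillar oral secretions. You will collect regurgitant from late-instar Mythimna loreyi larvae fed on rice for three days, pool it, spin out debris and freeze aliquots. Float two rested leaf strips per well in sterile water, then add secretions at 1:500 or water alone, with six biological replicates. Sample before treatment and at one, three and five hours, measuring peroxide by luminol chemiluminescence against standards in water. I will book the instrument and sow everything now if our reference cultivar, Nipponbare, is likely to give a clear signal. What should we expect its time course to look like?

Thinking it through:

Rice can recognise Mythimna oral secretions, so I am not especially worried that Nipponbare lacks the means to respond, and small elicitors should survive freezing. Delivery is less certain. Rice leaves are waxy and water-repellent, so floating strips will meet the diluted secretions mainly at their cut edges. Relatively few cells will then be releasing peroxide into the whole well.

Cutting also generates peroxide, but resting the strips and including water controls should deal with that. With a modest signal likely, I need to know whether the assay will report it faithfully. Your standards are in water, whereas treated samples contain gut fluid and digested leaf. If anything in that mixture dims luminol, it will do so precisely where you expect a rise, and none of your controls will expose it.

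That gives me grounds for suspicion, but no way to predict the strength of the effect. Limited experimental evidence indicates that this regurgitant suppresses the light even at 1:500, enough to conceal a leaf-strip response completely. Further dilution also weakens the stimulus, whereas dialysis reduces the interference and keeps the larger elicitors.

I therefore expect a nearly flat Nipponbare trace, with fair confidence, and would not sow everything yet. Switch to secretions dialysed at a 3.5 kDa cut-off, applying what stays inside the tubing at about 1:100. Borrow a reader to compare recovery of 2 µM peroxide in water, crude and dialysed material without tissue. Book the week once recovery is good and a few Nipponbare strips respond clearly over five hours.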